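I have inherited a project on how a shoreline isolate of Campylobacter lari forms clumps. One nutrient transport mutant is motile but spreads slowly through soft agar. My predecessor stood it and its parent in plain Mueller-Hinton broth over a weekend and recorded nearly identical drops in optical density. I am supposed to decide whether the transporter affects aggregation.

I can't rule out an effect yet. In C. jejuni, plain broth and PBS can both hide partial clumping defects that appear in Mueller-Hinton broth with 0.002% Tween-20. A weekend also gives slow cells time to catch up. I will stand both strains in the detergent medium at OD600 1.0 and room temperature, sample the top at zero and 24 hours, and compare 100 × (first OD − second OD) / first OD. I don't know whether this carries over to C. lari, so I will test all three media together, repeat with fresh cultures, and report each.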